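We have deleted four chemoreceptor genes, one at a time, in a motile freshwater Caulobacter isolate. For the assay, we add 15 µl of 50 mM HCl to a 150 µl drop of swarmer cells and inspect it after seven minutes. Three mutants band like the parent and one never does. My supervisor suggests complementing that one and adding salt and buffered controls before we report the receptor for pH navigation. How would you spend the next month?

Spend it building combined deletions and recording how every strain responds within seconds to a minute, continuous acid leak. Use a microinjection needle with 25–100 mM HCl at roughly 0.4 picoliters per minute, so overall pH stays put. Count swimmers near the tip for 30 seconds, relative to baseline, alongside parent and motile nonchemotactic cells.

Your present addition can acidify the entire drop, erasing a mutant's band even when its escape is intact. All the suggested controls could pass regardless. Meanwhile, the receptors actually responsible may be redundant and show themselves only when removed together.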